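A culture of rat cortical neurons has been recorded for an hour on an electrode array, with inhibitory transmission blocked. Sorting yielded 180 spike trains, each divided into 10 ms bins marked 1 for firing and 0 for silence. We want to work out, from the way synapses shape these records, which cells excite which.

Excitation makes a target's firing likelier, yet mutual information and transfer entropy also reward predicted silence. Anticorrelated, mostly unconnected pairs can therefore score highly even here.

Count source-now, target-next states over N bins. Independence predicts (n11+n10)(n11+n01)/N coincidences. Subtracting this from n11 leaves (n11·n00 − n10·n01)/N. Split the top scores by that sign and keep the positives, which can multiply detections at fixed precision severalfold.

A mismatched lag can invert real synapses. With precise timing and varied delays, first scan roughly 1 ms bins and sign at each cross-correlation peak. This combination is untested, so simulate it.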